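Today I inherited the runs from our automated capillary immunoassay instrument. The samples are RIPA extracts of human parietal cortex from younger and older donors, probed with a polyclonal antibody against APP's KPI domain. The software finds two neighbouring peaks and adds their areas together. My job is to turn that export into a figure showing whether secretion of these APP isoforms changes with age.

I should identify those peaks before adding them. On cortical blots, anti-KPI can detect a species near 100 kDa that sAPPα and sAPPβ antibodies miss, possibly immature APP or APLP2. Apparent sizes differ in capillaries, so I will run both cleavage-specific antibodies alongside and integrate only the KPI peak aligning with their upper signals. Even that peak may contain full-length APP, which RIPA extracts. I will therefore label it pooled APP-KPI and base any secretion claim on the upper peaks from the cleavage-specific antibodies.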